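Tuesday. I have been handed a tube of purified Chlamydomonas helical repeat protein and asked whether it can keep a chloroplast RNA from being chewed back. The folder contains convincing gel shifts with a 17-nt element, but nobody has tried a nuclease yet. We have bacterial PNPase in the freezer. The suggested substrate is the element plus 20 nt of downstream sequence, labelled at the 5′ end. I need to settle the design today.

What would an empty lane tell me with that substrate? Very little. PNPase is processive, and once it has a grip on a tail it may dislodge a bound protein and consume the site. Even 8 nt or so might allow that, so I could discard a real binder.

My first RNA should therefore contain the whole element and stop at its last nucleotide, or one beyond, with a 3′ hydroxyl. I'll give trace RNA 20 minutes on ice with about 1 µg protein in 15 µL. Then I'll digest with 0.2 µg PNPase for 30 minutes at 25°C, with magnesium and phosphate at 2 mM each.

There will be nothing to trim, so I'll score full-length RNA against a protein-only lane. Partial survival counts, provided it rises with protein dose and disappears with BSA or a matched nonbinding RNA. The boundary can wait for a tailed substrate and Dis3.

This reasoning rests on one yeast protein, and experience elsewhere is mixed. I'll digest the suggested RNA too, to see whether the tail matters for ours.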